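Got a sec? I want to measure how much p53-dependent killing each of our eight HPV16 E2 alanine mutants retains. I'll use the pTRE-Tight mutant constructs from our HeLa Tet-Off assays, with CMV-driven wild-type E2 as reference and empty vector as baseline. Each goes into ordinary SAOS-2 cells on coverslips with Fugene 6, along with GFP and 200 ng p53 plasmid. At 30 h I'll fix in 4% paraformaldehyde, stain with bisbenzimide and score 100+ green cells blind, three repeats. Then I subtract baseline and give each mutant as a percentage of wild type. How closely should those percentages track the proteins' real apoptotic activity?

The readout is the fraction of green cells with condensed or fragmented nuclei. GFP shows that a cell received DNA, but says nothing about whether it made E2. Apoptosis can also come from transfection itself or from the added p53, and the empty-vector baseline accounts for both, provided 200 ng leaves room for a further increase.

The crucial question is whether the mutants will be expressed. The pTRE-Tight promoter consists of tet operators and a minimal promoter designed for very low basal activity. It works in HeLa Tet-Off cells because they supply the tTA transactivator. Ordinary SAOS-2 cells have none, the transfection mix supplies none, and omitting doxycycline cannot substitute for it. Leakage from many plasmid copies would have to approach CMV-driven expression to make the comparison fair, whereas it is likely to be roughly orders of magnitude lower.

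A mutant with no apoptotic activity would thus give GFP-positive cells with baseline death, and a fully active but unexpressed mutant would look the same. Meanwhile, CMV-driven wild type should kill above baseline, making the assay appear to have worked.

The percentages will therefore bear little relation to real activity. All eight mutants should score near 0% of wild type, with scatter, falsely suggesting that every substitution abolishes killing. Move the mutants into the same CMV vector as wild type, or put wild type in pTRE-Tight and co-transfect a tTA plasmid throughout, without doxycycline. Confirm comparable E2 protein levels by western blot or immunofluorescence before interpreting the percentages.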